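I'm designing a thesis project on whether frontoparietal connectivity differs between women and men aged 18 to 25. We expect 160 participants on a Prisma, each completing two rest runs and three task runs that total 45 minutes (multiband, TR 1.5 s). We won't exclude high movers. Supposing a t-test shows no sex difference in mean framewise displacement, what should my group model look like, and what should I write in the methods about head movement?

**Accepted answer:** Write that you examined both the amount and the pattern of movement, and fit two models. Your t-test addresses only the amount, which carries about half the variance across framewise displacement (FD) features in this population. Traces also differ reproducibly in burstiness, spectral content and dependence over time.

This is relevant to your contrast. Women tend to have relatively more high-frequency motion, and lower values on one Hurst estimate of persistence, even without a significant gap in mean FD. Those differences are small and still tentative, so find out whether your sample has them.

Start by making a table with one row per run and twelve columns:

- Five columns hold FD's mean, median, standard deviation, skewness and log maximum.
- Two hold the shape and log scale from a gamma fit.
- Two use a maximal overlap wavelet transform, giving the fraction of variance within 0.01–0.08 Hz and log(variance above 0.08 Hz / variance within 0.005–0.01 Hz).
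- Three hold the Hurst outputs of MATLAB's wfbmesti.

Collapse each participant's five rows to their average, scale every column to zero mean and unit variance, and run PCA. Save roughly five scores per person.

Next, test the columns and scores for sex differences. Also see whether they explain frontoparietal connectivity that mean FD leaves unexplained. Then fit:

A: connectivity ~ sex + mean FD

B: connectivity ~ sex + mean FD + component scores

The comparison of the sex coefficient in A and B is the key result. B isn't automatically more accurate, because bias from these dimensions has yet to be demonstrated and the scores might soak up a real sex difference.

Put both models in the thesis. Let A carry your conclusion if there are no additional associations and B agrees. If they disagree, say that the finding depends on how motion is modeled.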